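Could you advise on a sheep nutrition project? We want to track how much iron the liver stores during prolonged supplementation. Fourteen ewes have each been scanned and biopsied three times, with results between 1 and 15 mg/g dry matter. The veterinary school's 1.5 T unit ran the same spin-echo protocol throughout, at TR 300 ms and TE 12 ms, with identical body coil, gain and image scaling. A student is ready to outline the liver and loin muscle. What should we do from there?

Build your calibration on the liver intensity itself. You may be expecting to divide it by the loin muscle value, which is useful when image brightness shifts for technical reasons. Your protocol has largely prevented those shifts, so the division could mainly pass muscle variability into the iron estimates. That risk is greatest with short TR and iron under roughly 34 mg/g, and you have both.

1. Confirm from the scan records that the settings really matched, because everything below depends on a common intensity scale.

2. Have the student choose a central slice and draw a box about 10 × 10 mm in even-looking liver, clear of vessels and artifacts. Call its mean S. Save a matching paraspinal measurement from that slice for step 4.

3. Fit ln(iron) = a + b × S, taking the logarithm of iron only. Use a mixed model with ewe as a random effect, since her visits are related, and allow residual variance to vary with signal. Iron darkens the liver, so b should be negative. A new scan then gives iron = exp(a + b × S).

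4. Repeat the fit with liver/muscle in place of S and compare residual scatter across your range. Retain muscle only if it makes the errors smaller. Similar rank correlations do not imply similar precision.

5. Remove all of one ewe's records, refit, and predict her biopsies. Do this for every ewe, then plot the percentage differences to see whether the accuracy meets your needs.

6. Include a phantom in future sessions to reveal drift. Intensity units are arbitrary, so a different gain, coil, scaling or scanner breaks the curve. Working across such changes requires a reference or relaxometry.

This advice has a narrow basis in minipigs, and the benefit in sheep is unknown. Treat steps 4 and 5 as essential, and validate separately for any fibrotic livers.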